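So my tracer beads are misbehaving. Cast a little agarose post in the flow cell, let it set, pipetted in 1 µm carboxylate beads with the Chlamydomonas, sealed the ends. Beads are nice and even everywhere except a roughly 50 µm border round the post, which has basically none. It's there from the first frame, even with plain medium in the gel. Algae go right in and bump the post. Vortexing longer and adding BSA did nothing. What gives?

My best bet is a collar of bead-free liquid that was already around the post when you loaded. Agarose weeps a little as it sets, and the incoming suspension can sweep past that liquid without replacing it. Algae swim straight across, but a 1 µm bead needs roughly an hour to diffuse 50 µm. Vortexing and BSA wouldn't change that.

The quickest test is to flush five to ten chamber volumes of bead suspension gently past the post, reseal, and image every few minutes for an hour.

- If the border fills and stays filled, it was leftover liquid. Make that flush routine, and add the algae last in the same bead suspension.
- If it fills and then reopens, suspect diffusiophoresis, where solutes moving into or out of the gel drive charged beads along the gradient. Even plain medium can do this if it concentrated during melting or differs from the spent medium around your algae. Soak the post in fresh medium for 30 to 60 minutes with a few changes, and wash both beads and algae into that same batch.
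- If beads stop at a sharp boundary even during flow, check for a transparent skirt of agarose on the glass. This is less likely, since the algae get in, but they could be swimming over it. Focus at mid-height to see whether beads get closer there, and if so, recast with cooler agarose or punch a post from a slab of spacer thickness.

If flushing is awkward or dislodges the post, place a precast, soaked post in a drop of bead suspension and close the chamber over it, so that beads surround it from the start.

Until the border is filled, treat it as missing data in any flow analysis, because PIV software can interpolate convincing vectors across a region with no tracers.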